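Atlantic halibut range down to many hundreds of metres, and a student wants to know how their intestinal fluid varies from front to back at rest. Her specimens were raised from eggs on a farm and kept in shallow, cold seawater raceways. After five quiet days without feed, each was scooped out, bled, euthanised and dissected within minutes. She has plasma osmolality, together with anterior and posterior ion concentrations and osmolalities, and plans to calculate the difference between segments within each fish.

Establish first how the fish reached the bench, because that determines what a sample contains. If a fraction f of the fluid is seawater introduced during capture, then for any ion:

measured = (1 − f) × resting + f × seawater.

Rearranging gives:

measured − resting = f × (seawater − resting).

Seawater is richer in Na⁺ and Cl⁻ than gut fluid and poorer in Mg²⁺, so the error is positive for the first two and negative for the third. Pulling a fish rapidly from depth can apparently make f appreciable in the anterior intestine, producing a false absorption gradient. The resting term must then be measured in fish recovered at habitat temperature.

These halibut came from shallow raceways and were never pulled up through the water column. Thus f is effectively zero, and the measured concentration estimates the resting one directly.

Her plan follows. She should subtract posterior from anterior for each fish and report the mean difference with its confidence interval, making the routine check that gut and plasma osmolalities are similar. The result describes resting halibut under those farm conditions.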